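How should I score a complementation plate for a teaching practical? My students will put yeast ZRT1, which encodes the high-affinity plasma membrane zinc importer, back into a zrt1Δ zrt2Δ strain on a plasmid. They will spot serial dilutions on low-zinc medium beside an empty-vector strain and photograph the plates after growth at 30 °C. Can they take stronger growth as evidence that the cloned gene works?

Differences between these spots arise because the host lacks its two main zinc importers. When the medium offers little zinc, uptake limits growth, and cells that regain an entry route grow further down the dilution series.

That reasoning can fail with a ZIP transporter of the ER or Golgi, which releases organellar zinc into the cytosol. Drosophila Catsup, induced in the uptake mutant ZHY3, slows growth on ordinary medium through excess cytosolic zinc. For such a construct, you would compare it with empty vector on 20 µM TPEN, a chelator, and on 3 mM ZnCl₂. Chelator rescue plus zinc sensitivity would be consistent with transport.

Your plasmid, however, carries yeast's own plasma membrane importer, and your plates are low in zinc. Zrt1 replaces exactly the uptake that these cells are missing, so the extra plates are unnecessary. Have the students match starting densities and spot both strains on the same plate. They should score better growth than the empty vector as successful complementation.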